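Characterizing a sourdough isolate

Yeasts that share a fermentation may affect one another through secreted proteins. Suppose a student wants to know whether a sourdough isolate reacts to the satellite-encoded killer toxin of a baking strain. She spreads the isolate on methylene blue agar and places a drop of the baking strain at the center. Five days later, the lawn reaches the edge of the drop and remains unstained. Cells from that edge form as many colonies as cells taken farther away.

These observations address only inhibition and death. Living cells may respond by elongating, sometimes producing a late, white, raised halo. Before declaring a negative, extend incubation with a toxin-cured producer alongside. Timing is poorly established, so use a known halo-forming pair to set the endpoint, or provisionally allow two weeks. Under the microscope, determine the ratio of elongated to normal cells beside each spot and in distant lawn. Elongation confined to the active producer's surroundings supports a toxin-dependent response. Report shape, inhibition and death separately.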